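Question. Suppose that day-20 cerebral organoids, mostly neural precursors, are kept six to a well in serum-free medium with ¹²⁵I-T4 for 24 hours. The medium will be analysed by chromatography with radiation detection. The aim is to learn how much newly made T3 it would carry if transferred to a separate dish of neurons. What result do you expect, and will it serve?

Model answer. The product is made inside cells but measured outside them. Such an arrangement understates an enzyme's activity whenever its product is held back or destroyed on the way out. These organoids are a case in point: they contain active deiodinase-2, which converts T4 to T3, yet release no detectable T3, possibly because precursors retain it.

That gap misleads only if the medium is used to judge the enzyme. Here the medium's content is itself the quantity wanted. Hormone that stays in an organoid, or is degraded there, would never reach the neurons, so it is rightly left uncounted.

I expect no detectable labelled T3 above background. Run the experiment as planned, and report that the medium would deliver little or no newly made T3.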